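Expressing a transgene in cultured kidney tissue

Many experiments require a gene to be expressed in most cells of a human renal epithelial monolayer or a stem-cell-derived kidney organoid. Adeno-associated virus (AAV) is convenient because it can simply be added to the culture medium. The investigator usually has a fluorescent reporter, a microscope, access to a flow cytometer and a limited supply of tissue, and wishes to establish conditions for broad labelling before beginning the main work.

The customary approach is to take AAV2 or AAV9 and attribute a weak signal to poor penetration or slow expression, which overlooks the capsid itself. Both tend to label only a small minority of renal cells even in monolayers, where there is no tissue to penetrate. Given the same dose and time, AAV6 can label nearly all of a monolayer and produce fluorescence across most of an organoid. The reason is unknown, although receptor use may contribute.

Begin with AAV6, and settle the capsid before altering dose, organoid size or genome design.

1. Prepare AAV6 and AAV2, with AAV9 if desired, carrying the same reporter cassette. Include an untransduced control.
2. Determine cell number from a spare well or dissociated sibling organoids. For a starting dose of 100,000 vector genomes (vg) per cell, calculate volume (mL) = cell number × dose ÷ titre (vg/mL).
3. Deliver the vector in the medium. Mature organoids should remain whole and in suspension, one to a well in a low-adhesion 96-well plate.
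4. Image at 72 hours, dissociate, and quantify positive live single cells with gates drawn from the control.
5. Examine organoid interiors in sections or confocal stacks, since surface brightness can mislead. Identify proximal tubules with LTL and podocytes with PODXL.
6. Repeat with the intended cargo, adopting the lowest dose that provides sufficient coverage with no loss of viability or rise in injury markers.

The pilot is necessary because the evidence is narrow and, for organoids, qualitative. Monolayer percentages cannot be assumed for organoids or for each lineage within them. Other tissues and delivery in animals require a fresh screen. Finally, complex cargo such as a two-vector base editor may act in only a few percent of cells despite broad reporter coverage, so its function should be followed for several weeks.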